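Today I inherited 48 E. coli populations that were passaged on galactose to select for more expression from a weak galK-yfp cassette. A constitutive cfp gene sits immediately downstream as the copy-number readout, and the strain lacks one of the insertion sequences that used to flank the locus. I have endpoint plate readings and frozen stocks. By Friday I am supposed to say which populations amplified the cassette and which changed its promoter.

High CFP supports amplification, so those wells worry me least. What does high YFP with flat CFP tell me? It only suggests that cfp was not copied. Galactose rewards galK, and a duplication ending before cfp earns the full reward. Losing the insertion sequence makes duplications rarer, but useful substitutions may be rarer still, and a first duplication provides the homology for further expansion. I therefore need to count galK itself.

I will streak the candidates and take a bright and an ancestral-looking colony from each, with minimal growth off selection so that arrays do not collapse. I will run qPCR for galK and a distant single-copy locus, including ancestral replicates to define one copy. If both efficiencies are near 100%, dosage is 2^(−ΔΔCt), where ΔΔCt is the clone's galK-minus-reference Ct difference less the ancestor's.

The same clones need promoter sequencing and a YFP reading in nonselective medium. Dividing the background-corrected fold increase by dosage should give about one if copies explain everything, while a clearly larger value suggests an additional mutation. Friday's calls will be provisional until I have junction sequences and reconstructed mutations.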